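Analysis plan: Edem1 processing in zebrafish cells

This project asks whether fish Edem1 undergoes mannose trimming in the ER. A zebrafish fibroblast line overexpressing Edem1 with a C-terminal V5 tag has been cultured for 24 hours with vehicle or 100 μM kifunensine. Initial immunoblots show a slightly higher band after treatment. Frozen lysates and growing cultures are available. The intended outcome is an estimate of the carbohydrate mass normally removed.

Remove the N-glycans before interpreting any difference in mobility. Denatured vehicle and treated lysates will each be incubated with and without PNGase F and resolved on a single gel, with the digests in neighboring lanes. Digestion will be checked by confirming that more enzyme and time lower the bands no further.

The outcome will be calculated from apparent masses:

Glycan contribution ≈ (treated − vehicle, undigested) − (treated − vehicle, digested).

The raw shift is unsuitable because overexpressed mammalian EDEM1 can stay retarded after deglycosylation when treatment is long and the dose high. Delayed removal of its slowly cleaved signal sequence is a possible cause. That would contribute around 2–4 kDa, overlapping the mass expected from mannose, so a plausible size proves nothing. Support for this effect is narrow, and our digests will show whether it extends to the fish protein.

If the digested bands align, we will assign the shift to N-glycans. If they remain apart, we will report that mannose retention alone is insufficient and examine the N terminus by mass spectrometry before naming another cause.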